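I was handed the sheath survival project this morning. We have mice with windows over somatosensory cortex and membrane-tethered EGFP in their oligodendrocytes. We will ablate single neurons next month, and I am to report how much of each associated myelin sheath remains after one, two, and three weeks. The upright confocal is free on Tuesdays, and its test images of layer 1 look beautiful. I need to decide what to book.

Those test images only show healthy myelin. Mine may turn into bright pieces linked by thin, dim membrane, which confocal can miss. I would subtract those links as gaps and probably overstate the loss. So I will book the two-photon at 920 nm for every session, including baseline, and tune detection on pilot sheaths whose axons are already gone. I will trace pieces and links together, then calculate 100 × current length / baseline length. Since the bias has no measured size, I should also image a few degenerating and healthy sheaths both ways in one sitting.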